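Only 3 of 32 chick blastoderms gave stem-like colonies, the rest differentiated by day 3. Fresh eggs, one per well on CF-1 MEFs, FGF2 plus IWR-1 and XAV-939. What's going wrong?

My best bet is the feeders. In FGF2 with Wnt inhibitors, most chick blastoderms differentiate on primary MEFs, whereas most give colonies on the STO fibroblast line. In likely order, I'd address these causes:

1. The feeder type is wrong. Treat STO cells with 10 µg/mL mitomycin C for two hours, wash well and plate on gelatin the day before, at about 30,000 cells per cm². Keep both inhibitors, and hold FGF2 near 4 ng/mL, since higher doses impair passaging.
2. The first passage is too late. Large clumps differentiate quickly, so disperse each blastoderm gently and split at 48 to 72 hours.
3. The starting tissue is too advanced or mixed. Eggs left warm keep developing, so collect promptly, hold at 15 to 18°C, confirm stage X and trim away the area opaca.

MEF batches and breeds vary, so check by pooling a dozen blastoderms and dividing them between STO and your MEFs, splitting half the wells on day 2. Whichever change preserves stem-like colonies is your answer. Confirm with NANOG or POUV expression, since alkaline phosphatase alone can mislead.

Even on STO, expect only several passages. For longer culture, keep IWR-1 at about 2.5 µM, drop XAV-939 and FGF2, and add ovotransferrin and the PKC inhibitor Gö6983, following the Ying lab's 2025 avian ES cell paper for doses. Their fuller recipe adds SB431542 and chicken LIF.

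If nothing holds, fall back on STO feeders with Buffalo rat liver (BRL) conditioned medium. Meanwhile, pick your three good cultures away from their differentiated neighbours and freeze some early.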